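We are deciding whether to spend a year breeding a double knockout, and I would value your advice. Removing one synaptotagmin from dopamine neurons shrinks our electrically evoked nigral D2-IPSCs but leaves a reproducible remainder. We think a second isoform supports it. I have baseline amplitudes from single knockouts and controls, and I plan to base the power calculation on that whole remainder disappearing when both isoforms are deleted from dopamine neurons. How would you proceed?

First establish how much current a second deletion could remove. Perhaps half your remainder comes from electrically recruited norepinephrine axons, which activate D2 receptors and would survive both deletions, leaving your experiment underpowered. In controls and single knockouts, apply the α2 agonist UK14,304 at 1 µM for about eight minutes, average three steady peaks, and verify recovery in 1 µM idazoxan. Calculate 100 × mean resistant knockout amplitude / mean resistant control amplitude. Treat that remainder as your largest plausible effect, since incomplete suppression or lingering protein could explain some of it.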